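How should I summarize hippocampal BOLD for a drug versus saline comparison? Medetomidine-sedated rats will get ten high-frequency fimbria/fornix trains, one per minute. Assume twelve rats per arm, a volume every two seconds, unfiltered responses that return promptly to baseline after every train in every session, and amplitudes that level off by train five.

Best answer: Before combining animals, ask whether they form one population. If two response types are mixed, unequal shares of them can pass for a drug effect.

That is often a risk with this stimulation. Roughly half of rats give a prolonged first response, probably from afterdischarges, and go on to give larger late responses, so sessions ordinarily need classifying before treatments are compared. But the distortion requires both types to be present. Under your assumptions, every response recovers promptly, including the first, and no filter could have hidden a long tail. Both arms therefore contain only the brief type.

Use ordinary group averaging. Express each response as percent change from the preceding 12 seconds, and average trains five to ten to get one value per rat. Then compare all twelve treated rats with all twelve controls, reporting the difference and its confidence interval.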